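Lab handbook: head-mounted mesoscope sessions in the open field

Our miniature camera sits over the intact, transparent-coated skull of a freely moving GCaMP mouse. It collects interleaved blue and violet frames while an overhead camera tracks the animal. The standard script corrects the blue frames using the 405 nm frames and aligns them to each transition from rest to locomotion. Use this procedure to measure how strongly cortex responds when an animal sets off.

1. Record GFP-only mice with matching expression, surgery and headgear, because blood absorption alone can brighten the image quickly at movement onset and then slowly dim it.
2. Run the same script on speed-matched bouts, because violet light samples blood differently and the correction may fail. How often it fails is unknown.
3. Report only responses clearly exceeding the corrected GFP trace, since that trace estimates the leftover artifact.
4. Replace the skull with glass where feasible, because this largely eliminates the quick brightening. Keep the controls, since the slow dimming persists.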